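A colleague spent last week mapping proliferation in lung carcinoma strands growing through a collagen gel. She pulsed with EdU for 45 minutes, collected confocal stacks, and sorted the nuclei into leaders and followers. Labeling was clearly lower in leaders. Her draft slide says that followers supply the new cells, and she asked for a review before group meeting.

The usual next move is confirmation with two-color FUCCI, but its shared S/G2 color can conceal cells copying DNA rearward and then slipping forward in G2. Weakly labeled leaders may therefore divide most. She should instead score G2 (cytoplasmic cyclin B1, no phospho-histone H3) and calculate G2/S at each rank. Higher values in front suggest drift, especially if older, EdU-negative G2 cells lie ahead of labeled ones immediately after pulses of 15 to 120 minutes. Because reports conflict, she should verify the slide with live divisions per cell-hour by position.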